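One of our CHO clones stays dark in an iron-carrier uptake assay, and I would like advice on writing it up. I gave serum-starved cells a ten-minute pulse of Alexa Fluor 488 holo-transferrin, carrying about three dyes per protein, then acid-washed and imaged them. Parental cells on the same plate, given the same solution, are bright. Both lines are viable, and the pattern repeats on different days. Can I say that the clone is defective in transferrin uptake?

A hasty verdict of "inconclusive" would throw away a sound negative result. That caution belongs to carriers such as ferritin, where a handful of tags accompanies thousands of iron atoms and useful delivery may be invisible. It also applies when a tag might prevent receptor binding. In those cases, you would ask whether the untagged carrier relieves iron starvation.

Your probe has three dyes for two iron atoms, and the parental cells show that this very preparation enters cells and is easy to detect. You can read the images at face value.

Segment the cells without using the green channel, subtract each line's no-probe background, and express the clone's mean intensity as a fraction of the parental mean for each day. Treat days as your replicates. Add a well with a hundredfold excess of unlabeled holo-transferrin to document that the parental signal is specific.

Then report defective transferrin uptake. If you want to locate the defect, measure binding on ice without the acid wash. Weak binding points to missing or faulty surface receptors, whereas normal binding points to a later step.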